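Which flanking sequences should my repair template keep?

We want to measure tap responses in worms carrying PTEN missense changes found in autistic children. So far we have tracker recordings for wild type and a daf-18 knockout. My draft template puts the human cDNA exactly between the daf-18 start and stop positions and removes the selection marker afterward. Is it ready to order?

Revise it first. Between daf-18's own promoter and 3′ UTR, correctly transcribed PTEN can act like a knockout, even though one copy can rescue. Order this layout: native promoter, GFP::T2A, in-frame PTEN with a stop codon, unc-54 3′ UTR, then a loxP-flanked neomycin resistance and pharyngeal GFP cassette that stays in. Keep every part, since the decisive feature is unknown and the evidence covers one gene. Before making variants, confirm that reference PTEN clearly improves tap responses over a matched null. Avoid this layout if you need native 3′ UTR regulation.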